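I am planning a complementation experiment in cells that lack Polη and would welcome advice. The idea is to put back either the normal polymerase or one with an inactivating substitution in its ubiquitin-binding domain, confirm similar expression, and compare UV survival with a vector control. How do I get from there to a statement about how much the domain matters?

A quick reading would blame the mutant's whole defect on lost ubiquitin binding. Yet such mutants can associate weakly with chromatin and rescue far worse than a protein with no domain at all.

Include a truncation that removes the domain, restoring nuclear targeting with an added signal. Pair it with full-length protein mutated in the C-terminal PCNA-binding motif. Immunoblot chromatin from irradiated and unirradiated cells. If the substitution loads poorly and trails the truncation in survival, base your statement on that pair. Finally, retest the pair without any functional PCNA-binding motifs, which can mask the domain's contribution.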